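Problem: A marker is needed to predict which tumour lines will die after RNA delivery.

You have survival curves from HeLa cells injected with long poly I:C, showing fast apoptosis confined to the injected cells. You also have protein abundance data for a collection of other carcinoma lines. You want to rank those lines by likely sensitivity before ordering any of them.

Most people would start by ranking cytosolic sensor abundance. That omits a partner, because full, fast HeLa killing also needs endosomal TRIF signalling, even with unaffected neighbours. This signal kills once PKR arrests translation and cFLIP stops restraining caspase 8.

Before ranking, follow injected parental, PKR-deficient, TRIF-deficient and doubly deficient cells over hours 3 to 24. Include a six-hour pretreatment with 20 µM chloroquine. Compare external poly I:C, PKR activation and their combination, since separate tests understate the endosomal share. Treat TLR3, TRIF and cFLIP as candidate markers alongside PKR, and validate them outside HeLa.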